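When does one band mean one thing? In macrophage-like cells infected with mycobacteria, the cell-death protein gasdermin D can yield two fragments of almost equal size. Only one matches the pore-forming fragment, so measuring them together exaggerates activation. A well-resolved gel with a known activated sample shows which to measure.

Bacterial plasmids set a similar trap. A large circle, once opened by a nuclease, can run to the same place on a pulsed-field gel as a linear plasmid. Two are counted as one until sequencing and specific probes separate them. In both cases, distinct molecules share the single property being measured.

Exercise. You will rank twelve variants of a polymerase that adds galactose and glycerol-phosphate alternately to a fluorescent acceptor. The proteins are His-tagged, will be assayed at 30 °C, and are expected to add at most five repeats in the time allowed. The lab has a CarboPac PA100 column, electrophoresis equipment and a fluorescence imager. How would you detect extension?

Solution. The task is to distinguish close relatives in a mixture. Any method that gives them the same position will merge them under the familiar name. Here the acceptor is the visible plasmid, and its short products are the overlooked one. The match is imperfect, because these molecules differ substantially in size and coincide through opposing effects on retention. Stretching the separation, which helps with gasdermin, may therefore fail, and working variants would be ranked as inactive.

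On PA100, galactose brings a short chain off earlier and glycerol-phosphate delays it, concealing five or more repeats. Choose a 25% polyacrylamide gel instead. Confirm that known short products separate from acceptor, then load quenched reactions with an equal volume of 2 M sucrose. Include acceptor, wild-type, no-acceptor and single-donor lanes. Image the tag, stain with Alcian blue and silver, and compare the acceptor-dependent ladders. Save the column for single transfers or longer polymers.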